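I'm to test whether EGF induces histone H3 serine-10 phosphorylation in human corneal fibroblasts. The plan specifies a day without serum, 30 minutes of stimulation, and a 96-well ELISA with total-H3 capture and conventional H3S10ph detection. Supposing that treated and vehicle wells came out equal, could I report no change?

Everything would hang on one feature being recognizable, and molecules with that feature covered get scored as lacking it. Lipid-anchored proteins can seem unanchored in detergent separations when they aggregate, probably because the lipid is no longer exposed.

My detection antibody may be one of the many blocked by dimethylation at adjacent lysine 9. In starved lung fibroblasts, EGF's detectable increase can sit entirely on those tails, so equal wells might conceal a real response. For corneal cells I can only suspect it, and experience elsewhere is inconsistent.

To find out, I'll save extract and blot for H3K9me2S10ph, conventional H3S10ph and total H3, adding earlier and later harvests. First, the dual-mark antibody must bind its own peptide while leaving unmodified, K9me2 and S10ph spots blank. I'll report no detectable change only if both normalized marks stay level.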